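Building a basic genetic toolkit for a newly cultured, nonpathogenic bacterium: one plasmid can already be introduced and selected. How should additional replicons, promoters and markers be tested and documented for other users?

Use the working plasmid as your reference and change one part at a time, ideally in a modular format such as SEVA or Golden Gate. Include it in every experiment, with three independent replicates.

Start with markers, since compatibility tests need a second one. Find the inhibitory concentration of each drug in a twofold series, then compare transformant counts with a no-DNA control. Drive each marker from the promoter that already works, so failures are easier to interpret. A failure may apply only to that drug and medium, so before rejecting a marker, titrate it in broth and with a related drug, such as carbenicillin alongside ampicillin for ampR. Use finer steps near the inhibitory concentration, since a twofold series can skip a narrow selection window.

Next, try three or four replicons from relatives or broad-host-range plasmids. Measure transformation efficiency, copy number by qPCR, retention over about 50 generations without selection, and coexistence with the original. Recover intact plasmid to confirm replication. If a construct gives no colonies, consider host restriction before discarding it.

Then compare six to ten native and synthetic promoters using the same reporter and ribosome binding site. Subtract a promoterless control and report activity relative to one reference promoter, adding leakiness and dose response for inducible ones.

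Give each part a one-page record with its annotated sequence, host strain, growth conditions, selection range for each drug and medium, and results, including failures. Deposit the plasmids with Addgene and the strain in a culture collection, and have a newcomer follow the protocol unaided to expose missing steps.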